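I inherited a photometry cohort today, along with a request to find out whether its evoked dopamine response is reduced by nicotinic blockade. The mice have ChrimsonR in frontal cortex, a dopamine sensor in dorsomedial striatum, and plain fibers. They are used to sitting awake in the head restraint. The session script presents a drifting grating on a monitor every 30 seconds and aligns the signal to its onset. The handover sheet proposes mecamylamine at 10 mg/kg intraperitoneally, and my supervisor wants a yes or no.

My first question is whether an injection can answer this. It can give a false negative when the dopamine comes from optogenetically driving corticostriatal terminals. For that experiment I would want an optofluid cannula and infusion at the recording site, which would mean more surgery or new animals.

But the trigger in this script is a grating. The opsin is present without being the stimulus, and visually evoked dopamine in this region responds well to systemic mecamylamine. Nobody has asked me to locate the receptors, either. I will follow the handover sheet.

1. I will make up fresh mecamylamine in sterile saline and weigh each mouse to dose it at 10 mg/kg.
2. I will assign every animal a drug day and an equal-volume saline day, with half receiving saline first.
3. Each session will open with a baseline block of gratings. Contrast, screen position and sensor excitation power will stay fixed.
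4. I will inject intraperitoneally, allow the same absorption interval each time, and replay the block. I will watch the animal's condition and eyelids, since it needs to see the screen.
5. I will extract the peak within two seconds of grating onset. If I use z-scores, both blocks will share one mean and standard deviation, because scaling them separately could hide a real decrease.
6. I will work out 100 × post-injection peak / baseline peak, then compare each mouse's drug value with its own saline value. That controls for handling, habituation and signal drift.

A drop of around half or a little more would be unsurprising, though my answer has to come from the paired comparison. If it is there, I will write that systemic mecamylamine reduces the visual dopamine response. I will make no claim that the receptors are striatal, because the drug reaches the whole pathway. I can book the rig with the implants as they are.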